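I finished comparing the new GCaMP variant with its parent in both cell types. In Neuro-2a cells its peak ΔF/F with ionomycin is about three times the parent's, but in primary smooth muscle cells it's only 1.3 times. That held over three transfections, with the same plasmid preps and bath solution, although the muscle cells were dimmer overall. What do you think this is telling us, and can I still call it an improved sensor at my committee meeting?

My best bet is that the variant is already partly switched on at rest in the muscle cells, or that background is compressing the difference. You can call it improved in Neuro-2a, with a smaller advantage in smooth muscle. Three transfections make chance unlikely, but ΔF/F depends as much on the baseline as on the peak.

- Check background first, since the muscle cells are dimmer and it needs little new work. If the variant gains its range through a darker resting state, autofluorescence inflates its F0 proportionally more than the parent's. Subtracting a cell-free region won't remove this, so subtract the average of untransfected muscle cells imaged identically. In your existing data, an advantage that grows in the best-expressing cells points this way.
- Resting calcium may be higher in the muscle cells. If the variant has higher affinity, that raises its baseline and leaves less room to respond. Record rest, then ionomycin in calcium-free saline with 2 to 5 mM EGTA, then 5 to 10 mM calcium. If the advantage returns in Fmax/Fmin, the sensor's range is intact and resting occupancy explains the gap.
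- The peak may be underestimated, because ionomycin hasn't saturated the sensor or the cells contract out of the ROI. Look through the movies, and check that 5 to 10 µM ionomycin with high calcium gives a true plateau.

One session with that calibration and an untransfected dish should separate these. If the gap survives, compare the sensors as mCherry fusions to look for poorer expression or maturation in muscle.

For the committee, I'd say, "The variant gives about threefold the parent's ionomycin response in Neuro-2a and 1.3-fold in primary smooth muscle, and I'm testing why." Show resting and peak fluorescence separately, with each transfection as a point. A broader claim needs signal-to-noise and kinetics with a physiological stimulus.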